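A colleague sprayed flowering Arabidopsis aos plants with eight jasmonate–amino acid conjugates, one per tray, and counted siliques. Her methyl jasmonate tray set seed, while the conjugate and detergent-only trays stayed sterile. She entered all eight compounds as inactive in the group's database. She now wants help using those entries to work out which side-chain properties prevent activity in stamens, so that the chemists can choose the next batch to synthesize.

Those entries cannot guide synthesis yet, because the active hormone, JA-Ile, would probably have earned the same label. Sprayed JA-Ile gives almost no seed in aos, and free jasmonic acid performs poorly. Methyl jasmonate works reliably, probably because it reaches anthers in closed buds more easily than polar, nonvolatile conjugates do. Her successful tray shows only that the plants could respond.

She should relabel all eight as unresolved and hold the synthesis order. Next, she should spray at least six plants per group daily for two weeks with 0.1% Tween-20 vehicle, 500 µM JA-Ile or 440 µM methyl jasmonate, keeping the last group apart. If JA-Ile fails, she can try application inside buds, which is plausible but unproven. Detecting the compounds in flower extracts is no shortcut, since it does not place them in responsive anthers.

Only when JA-Ile rescues repeatedly should she rerun the panel by that route with all three controls. Even then, weak rescue could reflect poor uptake, so side-chain comparisons would benefit from COI1–JAZ binding assays with several JAZ proteins.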